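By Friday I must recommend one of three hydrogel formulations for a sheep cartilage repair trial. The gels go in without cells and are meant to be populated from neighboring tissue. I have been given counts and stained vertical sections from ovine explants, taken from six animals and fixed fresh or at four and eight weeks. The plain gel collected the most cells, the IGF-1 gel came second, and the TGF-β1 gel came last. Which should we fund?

Cells reaching an implant during long explant culture appear to come largely from the crumbling articular surface. A gel that preserves cartilage could therefore finish last, and funding the highest count could reward tissue breakdown.

Before ranking anything, I'll have the slides coded and pair every count with a grade for that section's entire surface. Smooth is 0, missing lamina splendens is 1, moderate superficial erosion is 2, and total surface loss is 3. Fresh explants will reveal handling damage.

With one summary per explant, I'll graph both measures by gel and week, then compare gels overall and at similar erosion and time. If the plain gel leads without greater erosion, its case strengthens, although proliferation may contribute. If its lead accompanies worse surfaces, I won't reject the smoother groups. If grades hardly overlap, I'll report that these data cannot rank attraction.

I also want collagen I staining, since emigrated cells can turn fibroblast-like. Laboratories disagree about the erosion link, and matching is unvalidated, so I'll check the relationship across our six sheep. My recommendation stays provisional because living joints have other cell sources.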